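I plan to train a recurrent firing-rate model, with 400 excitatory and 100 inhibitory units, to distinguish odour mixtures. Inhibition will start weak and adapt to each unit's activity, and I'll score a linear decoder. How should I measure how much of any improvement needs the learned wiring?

Best answer: You need to take away wiring that also regulates activity. When one component does two jobs, removing it exaggerates whichever you were studying. Depleting the trafficking protein Sec22b to block one delivery route in immune cells can also deplete certain endosomes, so that route may get too much credit.

The tempting move here is shuffling. In spiking networks, that probably destabilises firing by separating strong inhibition from strongly driven cells. Suspect the same in your model.

A collapse after shuffling therefore wouldn't show that learned wiring was needed. Instead, draw a never-trained network from your initial distribution, scale its inhibition to the trained excitation/inhibition balance, and freeze it. Check that rates and correlations are comparable, and refit the decoder. The share of the gain left unexplained is (trained − matched)/(trained − initial).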